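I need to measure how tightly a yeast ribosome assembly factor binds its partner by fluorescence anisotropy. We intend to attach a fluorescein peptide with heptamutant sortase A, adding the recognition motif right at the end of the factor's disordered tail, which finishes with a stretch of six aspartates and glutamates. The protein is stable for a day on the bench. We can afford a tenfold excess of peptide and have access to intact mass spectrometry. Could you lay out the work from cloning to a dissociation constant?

Change the construct first, since your binding experiment depends on getting a well-labeled probe. Acidic residues directly ahead of the motif can hold back ligation however mobile the tail is. Leftover unlabeled factor would still bind the partner and could distort a fit that counts only fluorescent molecules.

1. Clone one glycine between the acidic stretch and the motif, with the standard additional glycine behind the motif. Your protein tolerates a long incubation, so this small change is appropriate. Reserve a ten-residue glycine-serine spacer, which reacts much faster, in case degradation appears.

2. Set up a small reaction with 50 µM factor, 10 µM enzyme and 500 µM of your fluorescein peptide. Start at pH 6.8 with 50 mM NaCl. Work at room temperature, because a short, chilled incubation will probably leave much of the factor untouched.

3. Quench a sample every 30 minutes for four hours. A one-glycine junction can approach completion in that window with a very large partner excess, but your tenfold excess may do less well. Support for the spacer is limited to a narrow set of conditions, which makes this check necessary.

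4. Deconvolute the spectra and assign solvent adducts, including acetonitrile at +41 Da, to their parent species. Divide the product area by the total for product, substrate and any hydrolyzed factor.

5. Scale up and stop at the time when product stops accumulating. Remove sortase and free peptide, since free dye lowers the observed anisotropy. Measure total protein concentration and the labeled fraction.

6. Titrate the partner into a fixed, low concentration of probe and let the samples equilibrate. Fit anisotropy against partner concentration, using the quadratic binding equation if total factor is not well below the dissociation constant.

7. Compete the probe with native factor and compare their affinities. Even a small addition to a tail could affect binding, so do this before reporting the constant.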